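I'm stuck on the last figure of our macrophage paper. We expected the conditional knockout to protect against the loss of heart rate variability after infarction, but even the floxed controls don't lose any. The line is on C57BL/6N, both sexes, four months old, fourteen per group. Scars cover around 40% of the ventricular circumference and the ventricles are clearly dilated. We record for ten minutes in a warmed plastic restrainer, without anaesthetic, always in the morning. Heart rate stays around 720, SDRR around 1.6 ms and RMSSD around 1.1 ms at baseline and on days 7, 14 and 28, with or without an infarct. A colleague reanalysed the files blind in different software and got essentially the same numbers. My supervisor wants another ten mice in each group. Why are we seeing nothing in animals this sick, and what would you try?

The likeliest culprit is restraint combined with the C57BL/6 background, which tends to give high rates and low variability, probably through sympathetic predominance. At 720 beats per minute with an RMSSD of 1.1 ms at baseline, infarction has little left to remove. The scars are ample and the reanalysis makes a software fault unlikely. Ten more per group would just measure the same floor.

I'd try the following, in order.

1. Record four to six uninfarcted controls both restrained and unrestrained, using a paw-electrode platform after several days of habituation and 15 to 30 minutes of settling. If heart rate falls and RMSSD rises severalfold, you have evidence of a floor for your supervisor. The strain effect may not hold in every lab, so check it by including a few C57BL/6 × 129 F1 hybrids, such as B6129SF1/J, looking for severalfold higher variability under restraint.

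2. Check the restrainer temperature and your sampling rate. An enclosed, warmed mouse can overheat, adding to the tachycardia. At 1 kHz, timing error is also a sizeable part of a 1.1 ms RMSSD, so use at least 2 kHz.

3. Confirm that any extra variability is autonomic. Ten minutes after intraperitoneal atropine (0.5 mg/kg) plus propranolol (1 mg/kg), the gap between setups or strains should disappear. A fall in RMSSD alone isn't enough, since that happens even in restrained C57BL/6.

4. If the study animals are alive, record them unrestrained alongside uninfarcted controls. A single late comparison could still provide the figure.

5. If you need a new cohort, telemetry keeps your line, but C57BL/6 may still show no loss, so confirm it in floxed controls before testing protection. Six to eight per group is a common starting point, but check that against pilot variance. Allow 10 to 14 days after implantation, record for 24 hours at baseline and each time point, and analyse matched quiet periods with ectopic beats excluded. Report heart rate alongside variability.

6. A hybrid knockout means lengthy backcrossing, because the 129 parent also needs the floxed allele. First confirm a fall against shams in purchased hybrids, allowing for losing about half after infarction.

If none of these is feasible, drop the figure or report it as inconclusive under restraint. These data can't tell you whether the knockout protects.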